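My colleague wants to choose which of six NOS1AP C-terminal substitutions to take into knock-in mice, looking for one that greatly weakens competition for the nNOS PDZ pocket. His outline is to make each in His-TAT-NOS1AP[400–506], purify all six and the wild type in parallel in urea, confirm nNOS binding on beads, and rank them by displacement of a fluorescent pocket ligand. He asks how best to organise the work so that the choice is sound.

Change the purification before ranking anything. The wild-type fragment from a denaturing protocol already competes about thirtyfold more weakly than native material. Your baseline would be impaired, and a disruptive substitution could be hard to distinguish from a harmless one. Parallel handling does not rescue the comparison, because you cannot assume that every variant loses the same factor. Nor will the beads give much warning, since no-wash binding falls only about threefold.

Prepare all seven proteins by one proven native protocol with lysozyme lysis. Determine the fluorescent ligand's dissociation constant for your nNOS batch, then titrate each fragment by competition polarization in the same buffer and fit its competition constant, Kc. Check that wild type comes out around 1 µM before interpreting the others. If any variant has to be made under denaturing conditions, confirm its intact mass and judge it against a small native batch of that same variant.

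Choose the mouse allele from the ratios of variant Kc to wild-type Kc obtained with native proteins.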